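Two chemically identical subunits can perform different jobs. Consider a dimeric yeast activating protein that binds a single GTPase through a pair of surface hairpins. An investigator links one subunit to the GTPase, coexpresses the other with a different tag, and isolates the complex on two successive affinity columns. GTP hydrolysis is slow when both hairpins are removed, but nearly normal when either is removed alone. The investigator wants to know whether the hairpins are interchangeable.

These rates indicate redundancy only if both single mutants remain assembled, without swapping subunits, during the assay. Partner contacts can stabilise a whole complex, so a deletion remote from the dimer interface may liberate the unlinked subunit after purification. When the linked subunit bears the deletion, the liberated chains form wild-type homodimers. These may act in trans and make an essential hairpin appear optional.

To distinguish the possibilities, pool early, stoichiometric fractions from the second column, since doubly tagged homodimers elute late. Gel-filter cold and assay without delay. Most importantly, examine the wild type and every mutant by size exclusion with multiangle light scattering, matching the assay's temperature and buffer. Each should give one species of the predicted mass, with no free dimer or assemblies near twice that mass. Compare nucleotide binding, release and turnover with GTPase alone and unlinked mixtures, treating disagreement between assays as a warning.

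Assign function from stable constructs only. The others yield mixture rates, whether high or low. Masking is inferred and its extent varies, but titrating wild-type dimer into the double deletion tests its plausibility.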